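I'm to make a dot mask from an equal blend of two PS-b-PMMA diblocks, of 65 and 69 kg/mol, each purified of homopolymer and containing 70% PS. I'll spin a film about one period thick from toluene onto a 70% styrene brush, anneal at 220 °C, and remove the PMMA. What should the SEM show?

Demixing is the usual worry with blends, but diblocks so close in length and composition mix freely.

I am, however, applying a single-polymer surface rule to a mixture, which can fail if one ingredient monopolizes the wall. Large additions of very short homopolymer make cylinders lie down on this very brush, and lamellae mostly stand, probably because chains rich in ends seek the substrate.

That requires a population of much shorter chains, and I have none. Both ingredients have nearly the same number of ends per gram, and together they amount to a neat 67 kg/mol copolymer with a slightly broader distribution.

The ordinary rule therefore holds. I expect vertical cylinders, appearing as hexagonally packed holes, and will run the standard process.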